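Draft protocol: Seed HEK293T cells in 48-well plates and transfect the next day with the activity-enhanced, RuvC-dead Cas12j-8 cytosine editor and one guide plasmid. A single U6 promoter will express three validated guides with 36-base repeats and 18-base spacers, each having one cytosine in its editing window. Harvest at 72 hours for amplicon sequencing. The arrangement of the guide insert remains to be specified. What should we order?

Comments: Bystander edits would be most readers' first concern, but one cytosine per window leaves little room for them. Consider instead that the disabled site has two jobs in vitro, so it seems that the second must be replaced. Predictions of that kind can fail in cells, which offer conditions and components that a defined reaction leaves out.

RuvC's second job is array processing, and replacing it with two tRNAs would take your insert from about 170 bases to 310. Yet in HEK293T cells this editor does about as well with a plain three-spacer array as with single guides, and reportedly manages without a 3′ HDV ribozyme. The finding is unexplained and rests on few spacer sets, so start bare and verify it.

1. Order three consecutive repeat-spacer units with a terminator and cloning ends, omitting tRNAs and ribozymes.
2. Transfect replicates of the array, each single guide and the three-guide mixture, at constant editor and total guide DNA.
3. Divide array editing by control editing at each target base, and accept the array if it matches the mixture within replicate variation.
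4. If only the array underperforms, test spacer order, a terminal repeat or a 3′ ribozyme before trying internal processing elements.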